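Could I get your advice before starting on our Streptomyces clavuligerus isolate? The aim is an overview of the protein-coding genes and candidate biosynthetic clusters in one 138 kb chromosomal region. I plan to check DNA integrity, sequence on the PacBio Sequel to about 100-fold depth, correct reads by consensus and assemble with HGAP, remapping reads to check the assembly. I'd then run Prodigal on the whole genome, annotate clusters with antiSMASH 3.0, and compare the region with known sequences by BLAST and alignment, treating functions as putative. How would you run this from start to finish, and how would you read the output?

The assembly comes first, since everything else depends on it. Streptomyces DNA is about 72% GC and contains repetitive biosynthetic genes, so long reads at 100-fold suit it well. I'd want intact DNA, mostly tens of kilobases long, and a polished assembly with even depth and reads tiling across the whole region.

Next I wonder whether relying on Prodigal could distort the picture. High-GC DNA has few chance stop codons, so it contains many long, spurious open reading frames. Prodigal was designed to cope with that, though, and running it on the whole genome gives it thousands of genes to train on. Another caller would move some start sites and disagree about a few short genes. At roughly one gene per 1.1 to 1.2 kb, you should have around 120 genes, or fewer if there are large synthases, and a handful of marginal calls won't change an overview. Clusters are recognised mainly through sizeable, conserved enzyme genes, which are the easiest to find. Prodigal is fine for this.

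I'd then run antiSMASH on the whole annotated genome and extract the region afterwards, so that any cluster crossing its edge stays intact. Each hit is a candidate, with approximate boundaries. Its percentage similarity to a known cluster reflects the share of genes with matches, so I'd look at whether the core enzymes and gene order agree before suggesting a product. For BLAST, I'd record both identity and coverage, and leave uninformative matches as hypothetical proteins. Nucleotide alignment will show which stretches are shared with known genomes.

So run it as you've planned: check the DNA, sequence, assemble and polish, remap, call genes, annotate clusters and compare. Present a map and a table of coordinates, best matches and putative functions, and read them as a sound overview of the region's genes and biosynthetic potential.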